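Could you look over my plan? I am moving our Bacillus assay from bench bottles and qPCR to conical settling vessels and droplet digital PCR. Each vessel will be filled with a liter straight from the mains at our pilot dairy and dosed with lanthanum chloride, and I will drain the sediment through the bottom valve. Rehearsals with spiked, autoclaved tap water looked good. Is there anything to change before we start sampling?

Yes, dissolve 1.68 g of sodium bicarbonate in each liter (20 mM) before adding lanthanum chloride to 0.2 mM. Without it, non-autoclaved tap water may yield no enrichment despite your good rehearsals, and digital PCR cannot count cells left behind. Adjusting pH between 7 and 9 won't fix this. The benefit varies by species and the evidence is limited, so spike your strain into fresh mains water and assay both phases. The bottom tenth should ideally hold over 60% of the total copies. Around 10% means nothing was concentrated.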